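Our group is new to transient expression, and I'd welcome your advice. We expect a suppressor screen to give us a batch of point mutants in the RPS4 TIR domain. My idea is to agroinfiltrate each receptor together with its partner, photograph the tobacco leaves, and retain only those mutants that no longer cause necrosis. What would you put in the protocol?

Most importantly, make two constructs per mutant: the entire receptor, and amino acids 1–250 fused to GFP. Deliver the short one by itself, with its wild-type counterpart nearby. Deliver the long one with RRS1-SLH1, and separately with RRS1-R and an effector. Take blot samples after two days and photographs after three.

Your present rule would throw away A38V and L101F. These come from suppressed slh1 plants and cause necrosis in the complete pair, but cause none as free TIR domains, despite normal protein levels. Retain any well-expressed mutant that loses necrosis with either construct.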